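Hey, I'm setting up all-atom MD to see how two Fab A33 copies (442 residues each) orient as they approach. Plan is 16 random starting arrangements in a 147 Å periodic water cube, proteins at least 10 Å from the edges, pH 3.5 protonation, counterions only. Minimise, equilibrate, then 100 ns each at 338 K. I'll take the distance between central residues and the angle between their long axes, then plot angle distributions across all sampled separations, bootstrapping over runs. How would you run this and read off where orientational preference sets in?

The angle responds to every torque on a Fab, including those from its partner's periodic images. A Fab is roughly 75 Å long, about half the box. At 74 Å separation along a box axis, the partner and its image are equally close, and at a nominal 100 Å the image is only 47 Å away. Minimum-image distances fix the labelling but leave both interactions present. At pH 3.5, each Fab carries a few tens of positive charges, and counterions alone give a screening length of roughly 20 Å. Images therefore matter just where an onset would be sought, and the initial edge clearance disappears with diffusion.

Geometry also supplies apparent preferences. Random axes follow a sin θ distribution peaking at 90°, and excluded volume restricts close pairs. Bootstrapping removes neither effect.

This box cannot reliably locate the onset. Use it for close encounters, taking minimum-image distances below about 70 Å and checking that only one image is nearby. To find the onset, use a box of roughly 250–300 Å with umbrella sampling over separation, matching the counterion concentration with added salt. Divide angle distributions by sin θ, compare with a sterics-only reference, and accept an onset only if it follows a flat distant baseline and survives changing box size.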